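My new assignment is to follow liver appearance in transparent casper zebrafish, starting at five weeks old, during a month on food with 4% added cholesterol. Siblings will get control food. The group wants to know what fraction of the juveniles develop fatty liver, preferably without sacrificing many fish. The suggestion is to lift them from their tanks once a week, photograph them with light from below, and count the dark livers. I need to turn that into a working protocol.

A quick count could mislabel fatty livers as healthy because they look clear. In zebrafish larvae fed 4% cholesterol from day 6 to day 13, about a quarter to a third of livers are clear after a one-day fast, even though about nine in ten stain for lipid. Scoring after a meal leaves a similar share clear. After a two-day fast, nearly all are dark and controls are still clear.

That makes a 48-hour fast worth trying, but I cannot assume it carries over to juveniles. Adults given 4% cholesterol for two weeks and then fasted for three days do not reliably get fatty livers at all. My fish are also thicker than larvae. Above all, I need staining to tell me what darkness means at this age.

These are my steps.

1. I will set up a pilot with siblings on the two foods, prepared alike except for the cholesterol, and sample near both the start and the end of the intended imaging period.
2. At each sampling, I will divide both diet groups into fish imaged after a meal, after 24 hours without food, and after 48 hours. Staggering the last meals will let me image them all at the same age.
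3. I will keep exposure and white balance unchanged, code the files, and take the ratio of mean liver gray value to that of nearby muscle.
4. I will stain frozen liver sections from those same fish with Oil Red O.
5. I will check whether the diet raises lipid, and which schedule, if any, makes the images agree with the stain.

Weekly two-day fasts would also change the month's food intake, so any fasted measurements should come from separate groups at each time point. I will request the pilot fish now, and use live imaging for the main study only if it tracks the stain. Otherwise I will count fatty livers from sections.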